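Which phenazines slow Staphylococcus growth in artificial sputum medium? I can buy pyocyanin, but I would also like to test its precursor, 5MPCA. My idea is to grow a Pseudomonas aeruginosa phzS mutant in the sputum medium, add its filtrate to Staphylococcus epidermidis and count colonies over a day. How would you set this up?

Measure 5MPCA in the filtrate first, by LC-MS at m/z 239.0815. In overnight LB, phzS mutants of at least one P. aeruginosa strain release no substantial amount. Other labs report mixed results, and your medium needs its own test. With an empty filtrate, you could wrongly declare the compound harmless to Staphylococcus. My first choice would be E. coli carrying phzA-G, phzM and a late-frameshifted phzS, which does produce it. Analyse that filtrate too. Unless your mutant proves rich in 5MPCA, use the verified E. coli filtrate, with empty-vector filtrate as the control.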